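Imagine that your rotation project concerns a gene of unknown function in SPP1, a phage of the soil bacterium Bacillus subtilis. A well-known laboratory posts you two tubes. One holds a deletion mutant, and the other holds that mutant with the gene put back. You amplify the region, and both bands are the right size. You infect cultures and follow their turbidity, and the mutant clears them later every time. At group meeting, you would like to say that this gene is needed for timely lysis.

Think about why that second tube is persuasive. A repaired virus is supposed to inherit all the mutant's accidental mutations, so that they cancel in the comparison. That is a claim about ancestry, and you have to test it. Someone may have picked a different variant from a mixed stock, passaged it further, or reached for the wrong tube. Your bands would look the same, and ten more lysis curves would repeat the same error.

In herpesviruses, supposed partners from an established laboratory can differ by a dozen or more protein-altering changes. We have little evidence on how common that is, and the numbers for phages may differ, so you find out for your own tubes.

First, sequence the entire genomes of the stocks you put into those cultures. Include the parent if you can, and keep passage to a minimum.

Second, align them to a single reference. Check where the deletion really starts and ends, and look for substitutions, indels, large deletions and foreign DNA. Write down what you could not resolve, such as tandem repeats.

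Third, annotate each variant's effect on protein and calculate its frequency as supporting reads over all reads at that site. A value near one means essentially fixed, while an intermediate value suggests a mixture.

Fourth, and this matters most, compare the stocks with each other. Outside the repaired region, their near-fixed variants should be essentially identical. Anything unshared is a possible cause, and many unshared variants call the ancestry into question.

Fifth, if only your deletion differs, attribute the delay to it, remembering overlapping and neighbouring genes. A sequenced, matching parent is also a valid control.

Sixth, if more differs, rebuild from one clone and sequence again, because fresh constructs pick up mutations too. Alternatively, see whether independent mutants lyse late while several intact strains do not.

Until then, tell your group how long the delay was, that you verified only the target, and that other mutations could be responsible.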